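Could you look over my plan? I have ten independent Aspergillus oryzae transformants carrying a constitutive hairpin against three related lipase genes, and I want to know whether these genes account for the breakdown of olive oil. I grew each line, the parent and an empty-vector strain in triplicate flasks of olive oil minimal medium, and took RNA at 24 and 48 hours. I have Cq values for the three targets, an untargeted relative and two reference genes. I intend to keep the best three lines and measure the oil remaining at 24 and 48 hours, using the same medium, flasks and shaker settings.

The usual approach is to choose lines by their knockdown in culture, and its flaw appears when the phenotype is scored somewhere else. Genes silenced in a flask can escape in a living host, or even exceed wild-type levels, despite a constitutive promoter. You, however, will measure oil breakdown in the medium and at the times that supplied your RNA. Your screen already describes the relevant condition, so go ahead with the data you have.

1. Confirm that your primers lie outside the fragments in the hairpin, so that they cannot count its transcript. Check that both references are stable across strains.
2. For each gene in each flask, subtract the mean reference Cq from the gene's Cq to get ΔCq.
3. Subtract the parent's mean ΔCq for the same hour to get ΔΔCq. If amplification efficiencies are near 100%, relative expression is 2^(−ΔΔCq). The empty-vector strain should be close to 1.
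4. Compare the lines one lipase at a time, because an average can conceal a gene that has gone up. Note which transcripts are most abundant, and whether the untargeted relative has risen.
5. Keep three lines in which all the targets are low at both times. If one gene resists in all ten, redesign the hairpin or limit your conclusion to the other two.
6. Run the oil assay with both controls. Record biomass to catch growth defects, repeat the expression measurements on those flasks, and assay total lipase activity if you can, since it may fall much less than the transcripts do.
7. Attribute a change in oil breakdown to the silenced genes only if the independent lines agree.

You do not need to screen in any additional condition to answer this question.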